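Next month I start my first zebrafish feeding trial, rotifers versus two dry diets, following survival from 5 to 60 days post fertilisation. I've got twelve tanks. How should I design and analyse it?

Use four tanks per diet and treat the tank as your replicate, since tankmates share food and water. Pool larvae from several clutches of one strain and randomly allocate those with inflated swim bladders, about 30 per 3 L tank. Arrange four blocks by rack position, each containing every diet. This will detect large differences, but could easily miss ten percentage points.

Start in shallow, static water at 28°C, introducing a slow drip around day 10. Match salinity (about 2 ppt initially keeps rotifers alive), cleaning and feeding frequency, ideally three times daily. Begin with dry particles below 100 µm and schedule size increases beforehand. Juveniles outgrow rotifers, so plan that group's transition too, or move everyone to one diet at day 30 if first feeding is your main question. Watch ammonia, because dry food fouls water quickly.

Record deaths daily and count survivors from photographs weekly, as dead larvae disappear fast. Expect starvation losses around days 10 to 15, and measure length at days 30 and 60. Have ethical approval and humane endpoints in place, counting welfare culls as deaths.

Make day 60 survival your primary outcome. In R, fit glm(cbind(alive, dead) ~ diet + block, family = quasibinomial) with one row per tank. Report Tukey-adjusted comparisons with confidence intervals, and add Kaplan-Meier curves to show when losses occurred.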